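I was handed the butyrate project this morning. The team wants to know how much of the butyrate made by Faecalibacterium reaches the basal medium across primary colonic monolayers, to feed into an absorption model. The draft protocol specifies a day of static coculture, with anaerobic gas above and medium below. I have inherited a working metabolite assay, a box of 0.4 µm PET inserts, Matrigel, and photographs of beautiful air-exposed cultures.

Those photographs only show health in air. With oxygen gone and bacteria present, these sheets may fall apart, and I would be modeling leakage through holes as absorption. Bigger pores alone won't give confluence, so I need 8 µm PET plus anchored collagen. I'll prime it with plasma, aminosilane, and glutaraldehyde, gel 200 µL of neutralized 1 mg/mL collagen I per 12 mm circle, dry it at 40 °C for at least five hours, rinse, and add Matrigel. The evidence is slim, so I'll check complete coverage on both supports after coculture before trusting any flux.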